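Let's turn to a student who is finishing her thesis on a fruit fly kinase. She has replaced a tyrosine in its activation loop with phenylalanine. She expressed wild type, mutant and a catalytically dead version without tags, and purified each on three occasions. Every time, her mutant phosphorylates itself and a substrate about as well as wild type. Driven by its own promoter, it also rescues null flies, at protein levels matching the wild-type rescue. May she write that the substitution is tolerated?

She may, and I want you to see why.

When would we hesitate? We would hesitate if her evidence came from one kind of fusion protein. Attach MBP to a mutant and it may work. Attach GST to the same mutant and it may do almost nothing, while wild type carries on with either partner. We don't know how common that is, because the evidence is slim. But repeating the assay or changing the detection chemistry would never reveal it, so we would ask for a second tag and, ideally, protein with none.

Now look at what she purified. It was untagged from the moment it was made. No partner was there to help it fold or to pull it into dimers, and her flies agree with her test tubes. Building two sets of fusions would answer a question that her experiment doesn't raise.

So she finishes in the ordinary way. First, she takes slopes from the linear part of each time course, using reactions with the same molar amount of kinase. Second, she subtracts the dead enzyme's slope from both the mutant and wild-type slopes, which removes background. Third, she divides the corrected mutant slope by the corrected wild-type slope. She does that separately for autophosphorylation and for the substrate. Fourth, she plots the ratios from all three purifications so that we can see the scatter. Finally, she puts the rescue beside them, with the blot showing protein levels.

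Then she writes that phenylalanine at this position supports kinase activity in vitro and function in the fly under the conditions tested. Has she shown whether that tyrosine is ever phosphorylated? No, she would have to detect the phosphate directly for that. But she asked whether the substitution is tolerated, and she has her answer.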